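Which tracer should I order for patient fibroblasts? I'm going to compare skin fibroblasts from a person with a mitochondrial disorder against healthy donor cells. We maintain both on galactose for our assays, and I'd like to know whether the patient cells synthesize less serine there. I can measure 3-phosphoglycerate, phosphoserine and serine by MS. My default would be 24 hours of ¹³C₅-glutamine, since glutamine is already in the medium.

Best answer: Glutamine can leave 3-phosphoglycerate weakly labeled, giving little signal downstream. A brief glucose pulse is worth trying, but it needs validating in fibroblasts.

Spike [U-¹³C₆]glucose into the galactose medium, and harvest both lines unpulsed and at 10 and 30 minutes. Measure pools and natural-abundance-corrected M+3/(M+0 + M+1 + M+2 + M+3).

If 3-phosphoglycerate labeling is low or uneven, change the dose or timing. If pool differences fade or contradict the labeling, try shorter pulses or glutamine. If the precursor labels strongly and equally, and product labeling tracks unpulsed pools, use the pulse.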